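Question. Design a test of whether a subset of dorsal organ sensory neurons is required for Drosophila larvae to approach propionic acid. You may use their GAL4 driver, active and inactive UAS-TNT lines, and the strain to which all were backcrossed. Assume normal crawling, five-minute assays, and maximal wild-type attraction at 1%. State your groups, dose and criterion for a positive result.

Model answer. The intervention has two inherited components, and is meant to act only when they meet. In any such system, one component may have an effect alone. Replacing it with a nonfunctional version can remove both that effect and the intended one, leaving them indistinguishable.

Comparing active with inactive TNT under the driver could therefore mix neuronal silencing with a sensory defect of the active line, and suggest a requirement where none exists.

Larvae carrying active UAS-TNT but no driver can apparently be less attracted at 1%, notwithstanding backcrossing and the full wild-type response. The mechanism is unconfirmed. Four groups are consequently needed: each TNT form with the driver, and each crossed to the background strain.

Determine the dose from the three controls before examining silenced larvae, choosing the lowest at which all are strongly and similarly attracted. A reasonable candidate to verify is 5%. Test the four groups concurrently, with about 20 plates of 50 larvae apiece. The result is positive, for that concentration, only if silenced larvae have a significantly lower preference index than both driver with inactive TNT and active TNT without a driver.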